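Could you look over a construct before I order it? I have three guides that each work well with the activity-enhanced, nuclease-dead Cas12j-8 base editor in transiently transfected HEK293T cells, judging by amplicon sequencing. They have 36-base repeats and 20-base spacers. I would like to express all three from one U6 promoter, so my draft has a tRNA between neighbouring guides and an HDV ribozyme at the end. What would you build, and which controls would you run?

I would drop both tRNAs and the ribozyme. Cas12j needs an active RuvC site to process arrays in vitro, yet in HEK293T cells your editor can work about as well from a bare array as from single guides. Order three repeat-spacer units and a terminator, about 175 bases before cloning ends. The evidence is limited, so test this against each guide alone and a mixture of the three plasmids, with editor and total guide DNA fixed. Keep it if it matches the mixture within replicate variation, and consider processing elements only if it falls behind.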